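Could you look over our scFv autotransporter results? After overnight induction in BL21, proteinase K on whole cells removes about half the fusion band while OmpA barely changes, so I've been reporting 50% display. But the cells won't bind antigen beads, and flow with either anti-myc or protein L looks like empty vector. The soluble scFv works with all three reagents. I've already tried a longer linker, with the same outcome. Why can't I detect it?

Your scFv probably isn't on the surface of intact cells, so stop reporting 50%. Misfolding alone wouldn't abolish myc staining.

- Most likely, export has stalled and a leaky envelope lets protease reach the fusion inside. OmpA can survive this, perhaps because it is anchored and less accessible. Induce fresh transformants gently for 2 to 3 hours at 25 °C, and try digesting on ice for 60 minutes.
- Alternatively, residual proteinase K digests the fusion during lysis. Quench with 5 mM fresh PMSF, wash and boil immediately. Adding protease to already quenched cells tests this.

First, reprobe the same mock and digested samples for a soluble periplasmic protein such as SurA. Only fusion loss clearly exceeding SurA's supports exposure. Then stain intact and permeabilised cells with anti-myc and a fixable viability dye applied beforehand, alongside a known displayed myc construct. Signal only in damaged or permeabilised cells confirms that the fusion is inside.

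If gentler induction fails, try anchored periplasmic display on spheroplasts or yeast display, since disulfide-bonded scFvs often stall in autotransporters.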